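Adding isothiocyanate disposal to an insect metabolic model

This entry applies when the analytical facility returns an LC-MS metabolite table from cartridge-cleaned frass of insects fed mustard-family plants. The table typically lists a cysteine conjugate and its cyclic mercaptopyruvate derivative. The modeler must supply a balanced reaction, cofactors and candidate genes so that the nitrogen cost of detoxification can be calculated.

Most people would enter a transamination, returning the nitrogen to the amino acid pool. However, the listed hydroxy compound can arise during cleanup from an amino analogue, so the insect may actually have excreted that nitrogen.

1. Request runs of fresh crude extract, with precursor-free diet controls. Search for an earlier reversed-phase peak 0.984 Da below the listed compound, because cleaned samples may have lost it.
2. Compare the same extract after cleanup. A shift toward the hydroxy form exposes conversion.
3. Feed the [¹³C₃,¹⁵N]cysteine conjugate. A gain of four daltons in the analogue, against three in the hydroxy form, shows nitrogen retention. Assign peaks by retention time, because their nominal masses now coincide.
4. Test tissue extracts for oxygen or keto acid dependence, since this determines the cofactors.
5. If nitrogen is retained, enter a proposed oxidation followed by spontaneous conversion. Choose transamination if fresh samples and short incubations lack the analogue and a keto acid is required.
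6. Keep genes provisional and report the cost as a range. Evidence covers only sulforaphane in one beetle species, both routes may operate, and the share of hydroxy form made in vivo is unknown.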